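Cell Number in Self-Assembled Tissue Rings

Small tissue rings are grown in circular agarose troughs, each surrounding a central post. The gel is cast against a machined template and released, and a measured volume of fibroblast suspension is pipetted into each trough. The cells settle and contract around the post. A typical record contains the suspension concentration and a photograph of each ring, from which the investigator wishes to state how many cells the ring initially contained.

Most workers begin by multiplying concentration by volume. The product is an upper limit. Releasing the template can roughen both trough and post, creating crevices that retain cells on an otherwise non-adhesive gel. Polished or coated templates can do this too. Most retained cells may remain for days, while the others close into a convincing ring.

Losses in molded microwells can be around a tenth to a half, but this estimate is preliminary and cannot be transferred to troughs as a correction.

To measure collection, first count about ten test deliveries from a stirred suspension. At a defined starting time, image the full height of the outer wall and post in several troughs per casting batch, using fluorescent cells in spares if necessary. With D cells delivered and S outside the ring, the initial number is D − S and the collected fraction is (D − S)/D. Check against nuclei in a few newly formed rings. Give both seeded and initial numbers, with standard deviation, sample size and time. They are interchangeable only when S is essentially zero.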